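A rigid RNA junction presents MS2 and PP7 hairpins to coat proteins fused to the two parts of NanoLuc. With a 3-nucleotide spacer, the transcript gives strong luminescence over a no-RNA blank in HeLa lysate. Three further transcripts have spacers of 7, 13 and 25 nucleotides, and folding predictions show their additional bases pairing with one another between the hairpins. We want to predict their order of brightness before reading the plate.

The additional bases pair with one another, so N added nucleotides make N/2 helical steps. Each step contributes about 33 degrees and 0.28 nm, giving rotation = 16.5N degrees and extension = 0.14N nm.

Here N is 4, 10 and 22, giving 66, 165 and 363 degrees. Light requires the fragments to meet. Opposite orientations can prevent that despite flexible linkers, whereas aligned separation only makes it less frequent. Thus 13 should be darkest, with 7 retaining some signal and 25 recovering some. Junction geometry makes this approximate, so measurement must settle the order of those two.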